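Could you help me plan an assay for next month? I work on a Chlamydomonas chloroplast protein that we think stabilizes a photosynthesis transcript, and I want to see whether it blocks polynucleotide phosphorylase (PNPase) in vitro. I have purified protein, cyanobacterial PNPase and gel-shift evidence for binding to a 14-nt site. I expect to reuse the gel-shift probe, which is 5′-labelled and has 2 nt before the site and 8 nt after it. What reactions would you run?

I would order one more RNA first, identical to your probe but ending 0–1 nt after the site. A short site with a tail can bind well enough for a gel shift and still be degraded by PNPase, so your probe alone might lead you to dismiss a protein that can protect. The evidence from different groups is mixed, so let a direct comparison choose your substrate.

1. **Lay out the reactions.** For each RNA, prepare protein with PNPase, protein without PNPase, and an equal mass of BSA with PNPase. Also test a nonbinding RNA with your protein, with and without the enzyme.
2. **Allow binding.** Combine trace labelled RNA and 1.2 µg protein in 14 µL containing 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor, 2 mM DTT, 2 mM MgCl₂ and 2 mM sodium phosphate. Keep the tubes on ice for 20 minutes.
3. **Digest the RNA.** Give the appropriate tubes 0.2 µg PNPase, and incubate them all at 25°C for 30 minutes.
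4. **Measure what remains.** Run a 20% denaturing gel and express each full-length band as a fraction of its partner with protein but no PNPase. This allows for nucleases in your preparation. Look for shorter protected products too.
5. **Read the controls.** If RNA withstands digestion with BSA, or the nonbinding RNA survives, adjust the assay before calling any protection specific.
6. **Choose the substrate.** Stay with your original probe if it survives or produces a fragment that depends on your protein. Switch to the trimmed RNA if only that survives, even partly. If both are destroyed, confirm binding in this buffer, then try a longer native site, less PNPase or yeast Dis3.

If you have material for only one substrate, use the trimmed one, and keep the site under consideration on the strength of its gel shift.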